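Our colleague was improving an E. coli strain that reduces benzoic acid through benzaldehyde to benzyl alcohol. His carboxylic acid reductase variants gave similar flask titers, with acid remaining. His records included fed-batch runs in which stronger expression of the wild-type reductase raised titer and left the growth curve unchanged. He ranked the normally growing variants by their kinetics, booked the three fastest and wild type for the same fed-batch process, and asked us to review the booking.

The booking is sound. Choosing by speed goes wrong when a reductase supplies aldehyde faster than the cells can clear it. Growth and conversion then suffer in the fermenter, although flasks may show nothing amiss. Where that remains possible, it pays to spread the runs across activity levels and include a slow variant that holds its flask titer.

His expression runs have already answered the question for this process. More reductase gave more product at fermenter flux with no cost to growth. Overloaded cells would not be expected to respond that way. The reductase is limiting production, and the remaining acid can be read in the usual way, as a reason to seek more activity.

He should go ahead with the three fastest, ranked by v = kcat × S/(Km + S) across plausible benzoate concentrations, with kcat/Km as a comparison at low S. No vessel needs to be set aside for a slow enzyme. He should record alcohol, acid and biomass through the feed as usual, then replicate whichever variant performs best.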